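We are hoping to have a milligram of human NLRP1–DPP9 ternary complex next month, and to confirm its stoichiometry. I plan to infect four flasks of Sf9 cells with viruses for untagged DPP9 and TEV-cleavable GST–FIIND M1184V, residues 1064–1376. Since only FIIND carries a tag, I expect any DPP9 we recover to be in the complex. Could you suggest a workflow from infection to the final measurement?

Include SUMO–UPA in the infection. With just your two viruses, DPP9 is recovered on the resin and travels with FIIND on preparative gel filtration, but SEC–MALS reports essentially free DPP9 dimer. Self-cleavage doesn't deliver enough free UPA, so recovering DPP9 won't establish that you have the ternary complex.

1. Attach SUMO immediately before residue 1213. The insect cells will clip it off, revealing UPA's native N-terminus.
2. Infect your four flasks with all three viruses. Infect one small extra flask with only your original pair, because this result varies between laboratories and needs checking in yours.
3. Take both preparations through glutathione capture, TEV cleavage and gel filtration.
4. Run SEC–MALS on each, loading 50 µl at 0.5–1.0 mg/ml on Superose 6.

With added UPA, expect a double peak whose earlier part is about 250 kDa, matching two DPP9, one FIIND and one further UPA. About 200 kDa means DPP9 only. Use three viruses from now on, unless the small flask also gives the heavy species and you confirm its makeup.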